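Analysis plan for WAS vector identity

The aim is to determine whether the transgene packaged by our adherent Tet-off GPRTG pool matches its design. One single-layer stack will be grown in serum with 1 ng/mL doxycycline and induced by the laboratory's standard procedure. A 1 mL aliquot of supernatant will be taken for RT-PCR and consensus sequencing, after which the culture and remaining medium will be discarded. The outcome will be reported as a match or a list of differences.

The standard procedure includes a rinse at induction. In stacks of this pool, that step depresses cumulative infectious yield and makes it fluctuate more, so it should be omitted whenever the amount or consistency of vector matters. This study uses one small aliquot, amplifies it and reads its sequence. A reduced harvest will still supply ample template, and the answer does not depend on titer. The usual induction is therefore suitable.

The work will proceed in these steps.

1. Cells will be seeded at 2 × 10⁴ per cm² and expanded under doxycycline for 96 hours.
2. The stack will be drained, rinsed and given doxycycline-free medium.
3. The medium will be replaced at 24 hours, and the aliquot will be drawn at 48 hours.
4. The aliquot will be clarified and filtered. RNA will be extracted and treated with DNase, so that producer DNA is not mistaken for packaged vector.
5. The RNA will be reverse transcribed, and overlapping fragments spanning the transgene cassette will be amplified with a high-fidelity polymerase. Controls lacking reverse transcriptase and lacking template must both be negative.
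6. Each fragment will be sequenced on both strands, and the trimmed reads will be aligned to the design file.
7. Any ambiguous or mismatched position will be read again from an independent reverse transcription and amplification, since either reaction can introduce errors.

A match will be declared if the whole cassette is covered on both strands with no confirmed difference. Otherwise, gaps will be resequenced and each confirmed difference will be reported with its position and predicted effect on the protein. The report will concern identity alone and will offer no estimate of the pool's productivity.

No comparison of induction methods is needed for this purpose. The stack will be induced by the standard procedure, with the rinse included.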